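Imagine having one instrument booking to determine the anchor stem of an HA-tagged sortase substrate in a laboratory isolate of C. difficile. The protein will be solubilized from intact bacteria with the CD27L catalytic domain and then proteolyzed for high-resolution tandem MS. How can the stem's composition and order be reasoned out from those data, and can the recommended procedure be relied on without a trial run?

Sortase joins the sorting-motif threonine to meso-diaminopimelate (mDAP), so the terminal peptide gains the stem's residue masses. These are 172.085 Da for mDAP, 129.043 Da for Glu and 71.037 Da per Ala.

An amidase should leave a tetrapeptide adding about 443.20 Da. However, stems from this preparation lack L-Ala and begin at D-Glu, so the main addition is 372.164 Da. An untrimmed tripeptide has the identical formula. Hence both candidates must be searched, and only fragments can separate them.

When Glu is first, it can leave without Ala, giving y ions at +243.122 Da. A C-terminal Ala can leave with water, a loss of 89.05 Da. When Glu is internal, the predicted losses are instead Ala (71.037 Da) or both residues (200.080 Da).

The arithmetic and the two-candidate search need no trial. The trimming is established for only one overexpressed, tagged protein in one strain, and clear fragments from your peptide are not guaranteed, so check both in the run itself.

Use the booking, assign order from concordant ions that the protein cannot explain, and otherwise report composition only.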